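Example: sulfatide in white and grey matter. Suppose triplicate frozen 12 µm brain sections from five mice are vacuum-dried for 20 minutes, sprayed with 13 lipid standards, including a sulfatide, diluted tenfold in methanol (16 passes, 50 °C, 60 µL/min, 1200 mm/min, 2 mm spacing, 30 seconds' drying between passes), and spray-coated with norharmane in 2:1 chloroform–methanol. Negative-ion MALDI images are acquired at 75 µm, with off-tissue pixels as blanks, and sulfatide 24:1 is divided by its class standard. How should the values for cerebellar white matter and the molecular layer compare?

Sulfatide ionises readily in negative mode, but its signal also depends on the surrounding tissue. An evenly sprayed sulfatide standard experiences much the same local suppression, so dividing by it makes regions comparable. Sulfatide 24:1 is a major myelin lipid. Cerebellar white matter is packed with myelin, whereas the molecular layer consists mostly of dendrites and unmyelinated parallel fibres.

Methanol can dissolve lipids, so could the spray blur this contrast? The tissue would have to stay wet long enough for sulfatide to travel a pixel or more. Each pass delivers 60 µL over 2,400 mm², or only 25 nL per mm². At 50 °C, that should evaporate in flight or within moments of landing, well before the next pass. Any movement should be small beside a molecular layer roughly two or more pixels wide, and both regions receive the same treatment.

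The normalised values should therefore be much higher in white matter, probably severalfold or more, with the molecular layer low in all five mice.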